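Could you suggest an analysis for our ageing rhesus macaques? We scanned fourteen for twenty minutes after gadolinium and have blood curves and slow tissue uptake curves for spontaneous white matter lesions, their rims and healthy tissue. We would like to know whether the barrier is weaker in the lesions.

Most people would begin by comparing Patlak slopes, but those mix permeability with vessel surface. Extract the intercept, plasma volume (vp), as well. Model slope against region with repeated measures per monkey, once including vp and once excluding it. Publish vp, its effect and both sets of contrasts with confidence intervals.

Look at which way vp shifts in your lesions and rims, as other groups' findings vary. Should adjustment abolish the difference, the barrier may still be weaker: sparse, widened vessels carry extra plasma per unit surface, making vp an unreliable substitute for surface.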